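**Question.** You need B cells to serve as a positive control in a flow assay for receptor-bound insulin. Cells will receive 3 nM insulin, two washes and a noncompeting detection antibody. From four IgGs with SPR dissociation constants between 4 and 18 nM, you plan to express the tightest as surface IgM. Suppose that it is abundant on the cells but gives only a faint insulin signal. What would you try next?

**Model answer.** The candidate was selected in one kind of test and is being asked to perform in another. When both the molecule's form and the readout change, a narrow lead may disappear, so the winner's failure says little about the runners-up.

Here selection rested on the equilibrium affinity of IgG, whereas the job requires membrane IgM to bind insulin and keep it through washing. A slightly weaker anti-insulin IgG can retain far more as a receptor. This reversal is unexplained and thinly documented, but it would be wrong to conclude that the other three must be fainter still and abandon the panel.

Soluble affinity can put B cell receptors in the wrong order, so the next step is to rank all four on B cells. Include a nonbinding receptor, and gate on a narrow band of Fab-stained surface immunoglobulin. Titrate insulin from 0.1 nM to saturation with quick, identically timed washes, subtract background, and divide by the saturated signal. Separately, chase labeled insulin with excess unlabeled insulin and fit an exponential decay, taking the half-life as 0.693/koff. Choose the receptor with high occupancy at 3 nM and retention that outlasts the washes.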